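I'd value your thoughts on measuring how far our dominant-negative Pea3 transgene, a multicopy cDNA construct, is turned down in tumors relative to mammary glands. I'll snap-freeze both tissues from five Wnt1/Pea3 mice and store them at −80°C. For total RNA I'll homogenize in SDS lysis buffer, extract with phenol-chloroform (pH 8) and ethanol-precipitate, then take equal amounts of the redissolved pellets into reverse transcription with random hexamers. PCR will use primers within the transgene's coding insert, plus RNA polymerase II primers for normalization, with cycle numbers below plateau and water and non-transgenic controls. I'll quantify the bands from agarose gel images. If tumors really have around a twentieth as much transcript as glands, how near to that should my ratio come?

Let's follow the molecules through the tubes. Our transcript is snap-frozen and then lysed in SDS, so with prompt homogenization it has little time to decay. But the transgene DNA is released beside it. Acid phenol would remove most of that DNA from the aqueous phase, whereas at pH 8 it stays with the RNA. It then precipitates in ethanol, redissolves and sits through reverse transcription without ever meeting DNase.

In the PCR, our primers cannot tell it from reverse-transcribed message, because the insert has no introns and both give the same band. Every cell supplies multiple copies, however silent the transgene is. The water and non-transgenic controls contain no transgene DNA, so they will look reassuringly clean, and polymerase II normalization cannot subtract this background.

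How much would matter? As a rough illustration, let's give the gland 100 amplifiable cDNA copies per cell and the tumor 5. Adding 20 genomic copies to each gives 25 over 120, about a fifth. If the gland yields only 20 cDNA copies, we get 21 over 40, about a half. Since nothing removes the DNA, a background rivalling or exceeding the tumor's true signal is likely.

So we should expect a ratio well above a twentieth, possibly approaching one, which understates the silencing. We should extract with acid guanidinium-phenol, treat with DNase and confirm that no-RT reactions from each transgenic sample are blank. We can then measure the ratio by qPCR or against a dilution series, since gel bands quantify a twentyfold range only roughly.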